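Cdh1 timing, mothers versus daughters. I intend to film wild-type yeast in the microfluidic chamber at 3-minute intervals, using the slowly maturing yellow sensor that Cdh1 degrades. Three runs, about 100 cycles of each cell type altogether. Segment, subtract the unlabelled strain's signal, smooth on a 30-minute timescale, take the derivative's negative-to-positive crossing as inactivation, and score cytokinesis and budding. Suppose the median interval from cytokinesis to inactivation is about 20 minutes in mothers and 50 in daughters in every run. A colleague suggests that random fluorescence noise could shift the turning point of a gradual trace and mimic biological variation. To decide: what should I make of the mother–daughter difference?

Slow maturation rounds off the sensor's upturn, so noise could move an individual zero crossing by perhaps a few frames. However, smoothing averages about ten frames, and the remaining jitter goes in both directions. Even with a rough scatter of 15 minutes per cycle, 100 cycles would fix each median to about 2 minutes. The gap is 30 minutes and recurs in all three runs. Maturation lag and smoothing apply to both cell types, so their offsets largely cancel. Noise may broaden each distribution, but it cannot plausibly explain this separation. I'll conclude that daughters keep Cdh1 active about 30 minutes longer after cytokinesis than mothers, consistent with their longer G1.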